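An amount inferred from a total comes out too large if other things contribute. Pollutant extracted from a silicone tissue sampler includes some carried in by absorbed fat. Since organs donate different amounts of fat, each sheet must be weighed and corrected individually.

Water supposedly retained after a drink, calculated as intake minus urine, includes water lost in stool. Richer milk drinks can increase that loss. In both examples, the error changes with the very thing being compared.

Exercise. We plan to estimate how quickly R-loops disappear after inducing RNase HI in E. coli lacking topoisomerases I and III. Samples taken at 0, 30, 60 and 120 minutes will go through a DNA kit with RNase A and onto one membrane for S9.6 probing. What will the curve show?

Solution. A curve built from totals carries every contributor's changes. Alongside hybrids, S9.6 detects double-stranded RNA left by RNase A, our version of the fat or stool water. This signal is greatest in the unrescued mutant and lower with RNase HI overproduction. Expect a decline from a probably inflated start. The RNA's rate of loss is unknown, so the apparent hybrid half-life could err either way.

A fall after induction thus does not identify hybrids, and each time point needs its own correction. Digest two 300 ng portions with about 2 units of RNase III, one with RNase H as well, for three hours at 37°C. Repurify and spot equally. Verify that double digestion leaves almost nothing, and plot the difference between partners.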